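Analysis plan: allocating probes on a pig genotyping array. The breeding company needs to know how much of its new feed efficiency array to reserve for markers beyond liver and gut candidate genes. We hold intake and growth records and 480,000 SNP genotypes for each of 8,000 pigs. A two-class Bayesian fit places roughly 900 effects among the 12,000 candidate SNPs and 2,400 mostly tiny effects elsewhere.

Probes will not be allocated in proportion to these counts. Even when candidates include every causal variant, BayesRC can leak hundreds or thousands of effects onto linked outside markers, so ours may be leaked, real or both. We will first simulate phenotypes on our pigs' genotypes, matching heritability, sample size and classes, with all causal variants among the candidates and then with increasing shares elsewhere. After refitting replicates, we will cost an array for every scenario reproducing our counts by class and component. If the candidates-only scenario qualifies, counts alone will justify neither adding nor dropping outside probes.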